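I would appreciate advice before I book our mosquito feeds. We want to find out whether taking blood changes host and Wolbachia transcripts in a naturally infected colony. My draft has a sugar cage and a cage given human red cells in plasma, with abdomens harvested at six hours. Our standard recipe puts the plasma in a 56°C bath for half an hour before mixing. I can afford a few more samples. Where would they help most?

Add a group fed unheated plasma from the same donors. Split each donation before the water bath, heat only half, and combine each portion 1:1 with the same red cells. Feed both alongside sugar. Heating can change hundreds of mosquito transcripts and conceal a Wolbachia response, and extra replicates cannot recover that. Base claims about blood on unheated versus sugar, and treat heated versus sugar as describing your recipe. The supporting evidence is still slim, so use unheated versus heated, with a confidence interval, to learn how much heating matters in your colony.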